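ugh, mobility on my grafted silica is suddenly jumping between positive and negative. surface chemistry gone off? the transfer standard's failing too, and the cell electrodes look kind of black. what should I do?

It's almost certainly the cell. Your surface chemistry can't make the transfer standard fail, and black electrodes suggest corrosion or deposits, usually from high conductivity or too many runs. Hold off on regrafting.

- Swap in a new cell. If yours is reusable, clean it as the manufacturer directs, but don't scrub plated electrodes.
- Flush with ethanol if compatible, then deionised water, then fresh standard. Check for bubbles and equilibrate for two minutes.
- Run the standard three times, and only go back to your silica once it passes.
- Measure the silica at about 0.01 to 0.1 wt% in 1 mM KCl, record the pH, and leave 30 to 60 seconds between repeats.

If fresh standard fails in a new cell, clean the holder contacts and check the cell type and dispersant settings. If that doesn't help, call for service.

If the standard passes but your silica still flips, look at the phase plot and the size of the mobility. Small values either side of zero may just mean you're near the isoelectric point, so measure a pH unit or two each way.

To spare the next cell, keep salt low, or use reduced voltage and monomodal mode above roughly 5 mS/cm, and rinse straight after use. Repeat anything measured since the standard last passed.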